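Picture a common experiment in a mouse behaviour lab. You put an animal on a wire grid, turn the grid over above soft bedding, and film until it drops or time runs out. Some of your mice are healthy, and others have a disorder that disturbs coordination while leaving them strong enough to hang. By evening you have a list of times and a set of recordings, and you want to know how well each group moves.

Give a mouse provisional credit whenever it frees its hindpaws and keeps hanging by its forepaws. Count those events blind to group, and keep them out of your error score. I know they look like slips. But healthy mice roam and swing, while ataxic mice seldom surrender a foothold. Penalise the swinging and you may conclude that your healthy animals are the sick ones. The stopwatch may not rescue you, because both groups can last almost to the limit.

What does the ataxic mouse do instead? It stops, often for just a couple of seconds. Count and time those stops, piloting a minimum of about one second, and read more as worse. Keep separate tallies for plainly missed grasps, slips into a fall and forelimb releases. When hang times differ, express your scores per minute of hanging.

The evidence here is slim, and we don't know that letting go is deliberate. So check the directions against beam walking, using rank correlations within each genotype. And remember that in a very weak or paralysed mouse, dangling legs may well mean impairment.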